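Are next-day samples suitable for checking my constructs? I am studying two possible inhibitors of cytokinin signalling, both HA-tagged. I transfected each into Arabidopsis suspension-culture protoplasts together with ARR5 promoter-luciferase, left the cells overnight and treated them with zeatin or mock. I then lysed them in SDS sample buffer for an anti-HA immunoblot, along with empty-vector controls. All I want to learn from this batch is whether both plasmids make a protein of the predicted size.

Yes, run the blot. Waiting overnight is a problem when you measure cytokinin induction as light, because raised basal luciferase masks the response. That measurement calls for a start near six hours and co-expressed ARR2.

Your readout is an anti-HA band, which accumulated luciferase does not obscure, and a strong reporter response is unnecessary. Overnight expression is routine for this purpose and usually helps detection. Load comparable amounts beside a size marker, check the transfer, and look for bands of the predicted mass that are absent from the empty-vector lanes.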